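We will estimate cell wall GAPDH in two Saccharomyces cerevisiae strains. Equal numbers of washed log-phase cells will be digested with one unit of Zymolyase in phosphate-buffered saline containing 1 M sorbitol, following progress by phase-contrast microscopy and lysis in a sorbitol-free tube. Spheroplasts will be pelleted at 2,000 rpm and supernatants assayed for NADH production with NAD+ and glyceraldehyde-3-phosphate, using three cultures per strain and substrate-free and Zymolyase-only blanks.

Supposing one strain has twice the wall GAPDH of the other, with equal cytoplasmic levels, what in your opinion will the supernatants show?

Releasing proteins by digesting the wall works well for enzymes such as secreted invertase and acid phosphatase. Most of their activity lies outside the plasma membrane, so a few burst spheroplasts hardly matter, and they are heavily glycosylated and fairly resistant to proteases. Yeast GAPDH has neither advantage.

The main difficulty is that GAPDH is among the most abundant cytoplasmic proteins, with only a small share in the wall. Even in 1 M sorbitol, some spheroplasts leak or burst during digestion and handling, and a few percent would be unremarkable. As a rough illustration, suppose the wall pools equal 1% and 2% of the cytoplasmic pool and 5% of cells lyse. Your supernatants would contain 6 and 7 units, turning a twofold difference into about 1.2-fold. To preserve most of the difference, lysis would have to be well below 1%. Strains with different walls may also differ in fragility, which could easily reverse the ranking.

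Your controls would miss this. Microscopy and the sorbitol-free tube show that spheroplasts have formed, but cannot establish that nearly all stayed sealed. Cytoplasmic GAPDH is also substrate-dependent and absent from Zymolyase, so neither blank removes it.

Zymolyase also contains protease, which could degrade some released GAPDH. That is probably secondary, since it would affect enzyme from both sources and would not restore the ratio.

I expect both supernatants to show clear activity, largely cytoplasmic, at similar levels, with any difference reflecting lysis more than wall content. I would instead assay washed, intact cells with NAD+ and glyceraldehyde-3-phosphate, checking membrane integrity with propidium iodide. If you keep the digestion, measure a cytosolic marker such as glucose-6-phosphate dehydrogenase in both supernatant and total lysate, and trust only GAPDH release that clearly exceeds the fraction of marker released.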